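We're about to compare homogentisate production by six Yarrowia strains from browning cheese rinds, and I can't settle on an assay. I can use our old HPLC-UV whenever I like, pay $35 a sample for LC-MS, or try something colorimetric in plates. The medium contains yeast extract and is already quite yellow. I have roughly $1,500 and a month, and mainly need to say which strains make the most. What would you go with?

I'd use the HPLC-UV and spend a little on LC-MS to confirm the peak. Chromatography separates homogentisate from the yellow background, and you can afford proper replication. Your whole budget buys only 42 LC-MS samples, while plate assays also respond to other reducing compounds and existing pigment.

Spend the first week on the method and a pilot time course, noting when each strain starts to brown. Start with a C18 column, 5% methanol in 0.1% formic acid at 1 mL/min for a 4.6 mm bore, 10 to 20 µL injections and detection at 290 nm, with a high methanol wash after each run. Make fresh standards in acid from about 5 µM to 1 mM, and check uninoculated and spiked medium for interference and recovery. If the peak is crowded, drop to 2% methanol on a column that tolerates it.

Then grow three independent cultures of each strain at the same starting density and aeration, with about 1 g/L added tyrosine. Sample at four or five times, no more than 12 hours apart, bracketing each strain's own first browning. Timing matters most because homogentisate polymerises, so a strong producer can look poor even while it is still darkening. It may last longer in Yarrowia than in bacterial cultures, so shift or widen the window if the pilot calls for it. Spin immediately, acidify the supernatant to pH 2 to 3, clarify and freeze in aliquots, ideally at minus 80 °C.

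Rank strains by peak concentration, reported both per litre and per unit biomass. Record pH and supernatant absorbance at 400 nm against a medium blank as well, since a strain that raises the pH faster will turn more of its homogentisate into pigment.

Send about ten samples for LC-MS ($350), covering each strain at its peak, a blank, a standard and a spike, and look for m/z 167 in negative mode. That leaves money for the standard and a new column. If UV cannot resolve the peak, put the remainder into LC-MS on triplicates at each strain's two best times, as far as it stretches. Plates become worthwhile if you later screen dozens of strains.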